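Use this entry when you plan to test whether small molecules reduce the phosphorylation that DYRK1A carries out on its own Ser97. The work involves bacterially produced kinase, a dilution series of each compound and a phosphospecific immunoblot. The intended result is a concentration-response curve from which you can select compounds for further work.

A quick run on purified wild type could pass off a band shift as Ser97 phosphorylation. Wild type gains essentially none with ATP, even after cold expression or phosphatase treatment.

1. Use GST- and Twin-Strep-tagged Y319E, because this mutant does respond when expressed cold. The glutamate likely mimics a prerequisite phosphotyrosine. Preserve Tyr321, where acidic substitutions cause aggregation.
2. Induce from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C to keep starting p-Ser97 low.
3. Purify on Strep-Tactin and then glutathione resin, and use 0.5 pmol on beads per 100 µl of kinase buffer.
4. At 37 °C, give compound 30 minutes to bind, add 0.1 mg/ml BSA for 30 minutes, then add 100 µM ATP for two hours.
5. Blot for p-Ser97, phosphotyrosine and total kinase to assess selectivity and loading.
6. Fit a four-parameter logistic curve to (compound − no ATP)/(vehicle − no ATP), which removes pre-existing phosphate.
7. Because mutant potency is provisional, advance only hits that also inhibit wild type when added before cell-free translation or cellular induction.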